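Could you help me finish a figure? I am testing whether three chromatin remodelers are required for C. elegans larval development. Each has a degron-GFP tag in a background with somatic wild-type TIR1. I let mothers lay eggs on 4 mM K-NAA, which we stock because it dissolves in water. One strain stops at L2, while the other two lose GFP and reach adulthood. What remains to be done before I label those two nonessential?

Retest both on IAA first. The two auxins can disagree so sharply that larvae arrest on one and mature on the other, and GFP disappearance does not reveal which will be stronger. Your arrested strain only validates the plates.

Run 4 mM IAA against matched ethanol and, separately, 4 mM K-NAA against plain medium, including the TIR1-only parent throughout. Follow development for four days and examine adult gonads. With healthy controls, reproducible arrest on either auxin means the remodeler is required. Accept a negative only after normal development and confirmed depletion on both.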